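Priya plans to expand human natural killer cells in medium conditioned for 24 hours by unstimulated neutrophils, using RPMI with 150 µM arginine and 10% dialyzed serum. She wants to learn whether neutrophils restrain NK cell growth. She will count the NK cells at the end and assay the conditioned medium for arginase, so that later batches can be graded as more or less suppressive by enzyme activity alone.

Enzyme activity could grade these batches backward. With fresh, bead-activated T cells in similar medium, 24-hour neutrophil supernatant boosts proliferation despite substantial arginase, and arginine depletion brings suppression at 48 to 72 hours. NK cells need their own test.

Priya should condition at 2.5 million neutrophils/ml for 30 minutes and 24, 48 and 72 hours, with and without the arginase inhibitor nor-NOHA at 1 mM from the outset. Comparing expansion against cell-free and inhibitor-only media will show the direction and any hidden stimulation. She should grade batches by NK cell counts.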